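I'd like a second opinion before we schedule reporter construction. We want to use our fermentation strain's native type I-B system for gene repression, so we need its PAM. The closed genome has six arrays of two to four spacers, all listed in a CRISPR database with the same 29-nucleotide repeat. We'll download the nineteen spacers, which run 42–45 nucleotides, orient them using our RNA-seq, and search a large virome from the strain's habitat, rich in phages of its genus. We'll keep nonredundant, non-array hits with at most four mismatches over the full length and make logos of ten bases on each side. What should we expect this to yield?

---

Are nineteen spacers enough? It is a small set, but a virome rich in relevant phages could supply enough matches for a short PAM. Orientation is covered by the RNA-seq. Excluding array hits keeps repeats out of the logos.

What else does the search need? Each downloaded sequence must be all spacer, with correct ends. Do these look right? Type I-B spacers are usually in the middle to upper thirties, so 42 to 45 is long. A 29-nucleotide repeat is plausible, but this subtype also has repeats of about 37. Your repeat plus spacer totals 71 to 74. Subtracting 37 leaves 34 to 37, which is a very ordinary spacer length.

Could the database have misplaced the boundary? Array finders infer it by comparing repeat copies. That works well in long arrays. Yours have only three to five copies each, so one degenerate terminal repeat can cut the consensus short. The leftover repeat bases then get assigned to the spacers. Does agreement across six arrays reassure me? Only a little. Related arrays processed by the same software can share the error.

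What would that do to the search? Each query would carry about eight bases that never came from a phage. About six would mismatch by chance, exceeding your limit even for a perfect protospacer. Most real targets would be discarded. In the survivors, one flank would be displaced, and the PAM could lie inside the alignment.

So I expect few hits and an empty or misleading logo as planned. I think misplaced boundaries are more likely than truly long spacers, though length alone can't prove it. First align the nineteen oriented spacers and look for shared bases at either end. If they are there, reassign them to the repeat and search with the trimmed spacers. Schedule the reporters once that gives a convincing 5′ motif.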